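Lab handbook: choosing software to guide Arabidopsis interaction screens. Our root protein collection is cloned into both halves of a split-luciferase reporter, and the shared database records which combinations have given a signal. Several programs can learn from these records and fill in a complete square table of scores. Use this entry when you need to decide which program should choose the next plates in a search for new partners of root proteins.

Because every clone exists in both reporter halves, our records include proteins tested against themselves. Many proteins form homodimers, so these diagonal cells tend to be positive far more often than the rest.

1. Divide self-interactions by self-pairs tested, and other interactions by other pairs tested. The ratio estimates what a program gains merely by guessing the diagonal.
2. Count self-pairs in each program's top list and held-out hits. Pooled precision hides a program that finds little else.
3. Remove self-pairs from candidates and held-out positives, exclude training pairs, refill each list to its original length and recompute precision. This is the deciding comparison, because it measures partner finding.
4. Compare those lists with a ranking by the product of the two proteins' training partner counts, since favoring hubs also raises precision.
5. Judge homodimer predictions separately, against random and degree-ranked self-pairs, because they can be useful too.
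6. Fill plates from the masked lists, adding positive and random reference pairs. Unmasked plates can confirm well on real homodimers while yielding no partners.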